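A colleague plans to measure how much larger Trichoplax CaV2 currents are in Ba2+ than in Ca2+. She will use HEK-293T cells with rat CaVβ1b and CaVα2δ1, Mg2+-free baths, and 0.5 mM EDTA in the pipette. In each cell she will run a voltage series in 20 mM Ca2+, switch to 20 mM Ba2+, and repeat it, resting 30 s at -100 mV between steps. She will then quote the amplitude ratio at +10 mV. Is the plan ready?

The voltage command needs revising. Her Ca2+ responses will be stable, but the Ba2+ responses will weaken pulse by pulse. That will deform the Ba2+ curve and make her ratio depend on how many steps come before +10 mV. Neither waiting 60 s nor using a bath containing only Ba2+ from the outset prevents this.

She should step to -200 mV for 50 ms immediately ahead of every depolarization, leaving the holding potential and interval as planned. This eliminates the progressive loss. The Ca2+ currents appear unaffected by the prepulse, but they should receive it too so that the protocols match.

She should also expect a different number. Without the prepulse, the Ba2+ current at +10 mV begins at roughly four times the Ca2+ current and then declines. With it, the current stays at about one and a half times the Ca2+ current. Which figure reflects how well the ions permeate is unsettled. I recommend going ahead with the prepulse in both baths and stating it wherever she quotes the ratio.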